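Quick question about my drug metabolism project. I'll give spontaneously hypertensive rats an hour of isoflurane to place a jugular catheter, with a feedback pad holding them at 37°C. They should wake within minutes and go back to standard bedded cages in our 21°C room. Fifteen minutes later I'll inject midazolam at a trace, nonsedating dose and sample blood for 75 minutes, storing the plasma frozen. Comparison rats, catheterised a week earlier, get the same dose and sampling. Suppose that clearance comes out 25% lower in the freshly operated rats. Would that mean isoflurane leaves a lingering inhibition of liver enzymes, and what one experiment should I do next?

Clearance after intravenous midazolam depends on both enzyme activity and delivery to the liver. Rats extract this drug efficiently, so hepatic blood flow matters greatly, and a 25% fall through inhibition alone would require a considerably larger loss of enzyme activity. The groups also differ in recent surgery as well as recent anaesthesia.

Several rivals are weak. A trace dose excludes saturation and sedation by midazolam itself. Frozen storage and blood withdrawal are common to both groups. Inflammatory suppression of cytochrome P450 expression generally takes hours, so it should contribute little this early. Residual isoflurane or surgical stress could reduce liver perfusion, however, and prompt waking does not exclude that.

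Body temperature looks controlled, but the pad protects the rats only during surgery. They then enter a 21°C room, well below thermoneutrality, while heat production and vasomotor control may still be impaired. Spontaneously hypertensive rats have altered autonomic and thermal regulation, so rapid recovery cannot be assumed, and an awake animal on bedding can still be cold. A fall of two or three degrees could slow metabolism and reduce hepatic flow enough to explain much of the difference. The measurement spans 15 to 90 minutes after return to the cage, when such cooling could occur, and the comparison rats face no equivalent disturbance.

A microsomal assay at 37°C would erase both temperature and flow effects while letting isoflurane evaporate, making a negative result uninformative. Controlling temperature in the living animal tests a specific cause. Loss of the gap with warming would implicate cooling, whereas persistence would still leave perfusion and inhibition unseparated.

The result would not establish enzyme inhibition. Postoperative hypothermia is a substantial, though unproven, risk. Repeat the comparison with freshly operated rats randomised to standard cages or to warming that matches the comparison rats' core temperature until the last sample, recording core temperature in all three groups.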